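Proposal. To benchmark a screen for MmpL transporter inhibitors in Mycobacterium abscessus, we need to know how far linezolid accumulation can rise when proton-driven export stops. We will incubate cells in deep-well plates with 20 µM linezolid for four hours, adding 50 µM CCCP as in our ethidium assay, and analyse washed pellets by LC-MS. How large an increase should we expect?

Review. This benchmark assumes that a treatment which blocks export of one molecule will define the maximum for another. Where that assumption is untested, the apparent ceiling may lie well below the true one. Your CCCP dose owes its credentials to ethidium, so it could understate the room for improvement with linezolid, and persuade you to abandon MmpL proteins for ATP-driven targets.

In fact, you should be prepared for no increase at all. In this organism, 50 µM CCCP can raise ethidium without changing linezolid, even though depleting an MmpL transporter raises the drug. The discrepancy remains unexplained, and it does not argue for ATP-driven export.

Use a genetic benchmark instead. Induce CRISPR interference against your candidate for 18–24 hours, with a non-targeting guide in parallel, and treat half of each culture with 4% paraformaldehyde for an hour. Work out the fold change on depletion separately for live and fixed cells, because fixation shifts the baseline. Adopt the live value as your reference if the fixed value stays near one, and if restoring active transporter lowers accumulation while an inactive version, expressed equally well, leaves it high.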